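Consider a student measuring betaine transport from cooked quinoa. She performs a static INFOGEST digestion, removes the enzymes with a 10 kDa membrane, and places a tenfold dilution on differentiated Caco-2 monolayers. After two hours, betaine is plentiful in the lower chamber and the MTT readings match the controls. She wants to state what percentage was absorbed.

A percentage reported now could count leakage as absorption. Enzyme removal at 10 kDa leaves a filtrate that can sharply lower barrier resistance, which MTT usually misses. She should repeat with a 3 kDa filtrate at 1:10, which generally keeps monolayers tight; tolerance of 1:5 varies by food. Because other laboratories' findings are mixed, she must verify this by measuring transepithelial resistance around the exposure. She should calculate 100 × (treated after/before) / (medium-only after/before) and dilute further unless both this value and viability reach 80% of control.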